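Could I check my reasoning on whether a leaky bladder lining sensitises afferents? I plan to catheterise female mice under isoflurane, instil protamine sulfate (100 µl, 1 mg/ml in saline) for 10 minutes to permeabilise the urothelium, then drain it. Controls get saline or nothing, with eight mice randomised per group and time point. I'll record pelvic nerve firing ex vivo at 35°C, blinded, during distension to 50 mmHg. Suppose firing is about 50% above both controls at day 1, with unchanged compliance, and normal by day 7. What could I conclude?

The saline group shares the anaesthesia, catheterisation and filling, so firing above both controls points to protamine itself. Unchanged compliance makes altered wall mechanics an unlikely explanation, since a given pressure should produce much the same stretch in each group. Recording ex vivo also places the change in the bladder and its afferents, independently of ongoing spinal input.

One concern is that protamine, a polycation, might excite nerves directly. To explain the result, that action would have to persist for a day after a ten-minute exposure, despite drainage, repeated voiding and perfusion of the preparation. Protamine binds mainly to the luminal surface, so a lasting direct action is less likely than continued entry of urinary solutes through a damaged barrier.

A second concern is that injury could release mediators or provoke inflammation that sensitises afferents alongside the leak. This is a brief, low-dose exposure, so substantial cystitis is unlikely, and unchanged compliance gives no hint of marked oedema. Subtler mediator release remains possible, although it could also be the route by which leakage acts. It limits claims about mechanism without undermining the sensitisation finding.

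The supported conclusion is that protamine treatment causes a reversible increase in afferent responses to distension, about 50% at day 1 and resolved by day 7, without a detectable change in compliance. Transient urothelial leakiness is the likeliest cause, and the timing fits the rapid repair of this epithelium. Measuring transepithelial resistance or tracer flux on both days, with histology for inflammation, would establish whether barrier loss and recovery actually track the firing.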